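A dental materials researcher would naturally assume that a richer mineral solution regrows enamel better. Yet strongly supersaturated calcium phosphate can leave disordered deposits even on a peptide coating that guides orderly growth in artificial saliva. Mineral probably precipitates by itself and swamps the coating's influence.

Now think about DNA repair in frog egg extract. You nick DNA with Cas9 so that it breaks during copying. Several target sites give you more breaks than one, but completed repair can vanish, probably because the enzyme stays in the way. The mechanisms differ, yet both experimenters turn up the input and lose what they came to measure.

Keep them in mind as we visit the fish room.

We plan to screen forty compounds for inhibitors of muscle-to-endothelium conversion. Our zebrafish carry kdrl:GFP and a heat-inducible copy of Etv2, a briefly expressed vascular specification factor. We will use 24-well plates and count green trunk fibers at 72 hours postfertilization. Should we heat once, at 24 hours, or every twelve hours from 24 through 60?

The second option turns up the input too, and so might carry us over the top of the response curve. Extra shocks correspond to extra mineral or extra target sites, and green fibers to ordered enamel or finished repair. If the fibers disappear, untreated wells will look just like wells containing a perfect inhibitor.

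The analogy can't tell you where the decline begins. Human cells in culture can convert through days of continuous ETV2, so there you would test that schedule, with and without withdrawal. But in zebrafish, four pulses at this spacing wipe out the ectopic reporter that one pulse switches on, and we don't know exactly why. So heat once, for 30 minutes at 38.5°C. Put vehicle controls on every plate, and confirm that they contain plenty of green fibers before you call anything a hit.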